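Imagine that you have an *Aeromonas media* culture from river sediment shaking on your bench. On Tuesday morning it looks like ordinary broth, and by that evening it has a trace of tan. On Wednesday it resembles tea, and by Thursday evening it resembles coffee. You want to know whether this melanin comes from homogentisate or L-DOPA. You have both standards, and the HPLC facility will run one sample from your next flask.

Take that sample at the Tuesday evening stage, the moment you see tan. Spin it, acidify it and freeze it. Wednesday is tempting because pigment is visibly forming, but colour trails the precursor. Homogentisate can be scarce half a day before the first tint and scarce again half a day afterwards. Sample the tea, and you might find only L-DOPA, which even colourless cultures contain, and name the wrong pathway.

We know this schedule mostly from a single strain, so trust your flask over the clock. If you find nothing, sample repeatedly around the colour change.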